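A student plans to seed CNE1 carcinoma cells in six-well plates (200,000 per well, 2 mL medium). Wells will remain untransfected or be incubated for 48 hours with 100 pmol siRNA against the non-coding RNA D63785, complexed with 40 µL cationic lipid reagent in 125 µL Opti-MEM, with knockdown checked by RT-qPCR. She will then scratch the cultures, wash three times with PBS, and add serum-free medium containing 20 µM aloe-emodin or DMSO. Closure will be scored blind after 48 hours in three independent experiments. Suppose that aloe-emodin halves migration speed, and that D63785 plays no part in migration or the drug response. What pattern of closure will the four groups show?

The detail that stands out is the 40 µL of cationic lipid. A well of this size normally receives roughly 5 to 10 µL of the common reagents, so this is about four to eight times the usual dose, left on for 48 hours. The siRNA, at roughly 50 nM, is ordinary.

Could the transfection itself alter closure? At a normal dose the effect is often small, and with a non-targeting siRNA control both sides of the comparison would share it. Neither applies here. This much lipid is likely to damage membranes and cause rounding, detachment and death, and the untransfected wells receive none. Washing removes leftover complexes, but it cannot restore a thinned, stressed monolayer, which must then recover without serum. Blind scoring and three repeats will simply reproduce the bias, while RT-qPCR shows only that the RNA fell.

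Untransfected cells with DMSO should therefore close fastest, and untransfected cells with aloe-emodin should advance about half as far, provided the control gap has not closed before scoring. Transfected cells with DMSO will probably close distinctly less than their untransfected counterparts, even though D63785 plays no part. Transfected cells with aloe-emodin will probably close least. The size of the deficit depends on the reagent and the cells' tolerance. If damage is severe, both transfected groups may barely move or be too patchy to score, so knockdown could appear both to slow migration and to blunt the drug response.

She should titrate the lipid to a dose that gives knockdown while preserving viability and confluence, and compare against non-targeting siRNA delivered identically. With that design, knockdown and control wells should close alike, and aloe-emodin should roughly halve migration in both.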